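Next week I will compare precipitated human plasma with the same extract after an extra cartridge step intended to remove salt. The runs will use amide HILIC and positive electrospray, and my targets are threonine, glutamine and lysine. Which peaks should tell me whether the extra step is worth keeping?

Use the sodium formate cluster at m/z 226.95 to judge salt removal. With a cation-exchange cartridge such as Oasis MCX, expect it to shrink more than tenfold. Expect most amino acids eluting after sodium to show larger [M+2Na−H]⁺ peaks at the same time, so looking for smaller adducts would lead you to reject a working cleanup.

For each of your three targets, compare absolute [M+H]⁺ areas between preparations, and then compare the adduct areas separately. Keep the cartridge step if the targets gain signal, even when their sodium adducts climb.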